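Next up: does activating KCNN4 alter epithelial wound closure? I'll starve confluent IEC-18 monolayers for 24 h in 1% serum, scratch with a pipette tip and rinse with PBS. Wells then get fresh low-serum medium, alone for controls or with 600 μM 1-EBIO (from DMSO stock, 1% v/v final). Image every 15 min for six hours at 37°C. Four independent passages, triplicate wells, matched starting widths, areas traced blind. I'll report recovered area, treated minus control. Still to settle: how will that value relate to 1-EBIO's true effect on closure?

Treated minus control captures everything that differs between the wells, and here two things differ: 1-EBIO and 1% DMSO. The subtraction gives the drug's effect only if the solvent does next to nothing.

Can I assume that? At 0.1% I would be fairly comfortable, but 1% is roughly 140 mM, over 200 times the drug concentration. That is within the range where DMSO can alter membranes, actin organisation and motility. Closure over six hours in low serum depends mostly on spreading and migration, so these are just the processes I am measuring. The starved cells also meet the solvent right at the start of recording. Replication, matched widths and blind tracing cannot remove a bias present in every treated well.

Slower closure seems the likelier solvent effect. In that case, stimulation by 1-EBIO would look smaller or disappear, inhibition would look larger, and an inactive drug would look inhibitory. I can't establish the size, or be certain of the direction, without measuring it in these cells.

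I'll add 1% DMSO wells to every passage and keep the medium-only wells to show what the solvent does. A more concentrated stock would also help, if solubility allows, with the vehicle matched to it.

As planned, the value will be 1-EBIO's effect plus DMSO's, and may well be more negative than the true drug effect. The figure to report is 1-EBIO minus matched vehicle.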